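A missing band on a blot might suggest that mouse intestine contains little of the transporter LAT4. In fact, scraping and freezing the lining can leave the protein degraded, probably by exposing it to digestive proteases. More generally, putting a preparation in the freezer doesn't guarantee that you will measure what you started with.

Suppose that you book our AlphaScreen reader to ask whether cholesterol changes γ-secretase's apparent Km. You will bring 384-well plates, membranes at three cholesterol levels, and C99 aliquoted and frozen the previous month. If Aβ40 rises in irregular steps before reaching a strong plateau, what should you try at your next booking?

Your C99, like the scrapings, is being trusted because it was frozen. Especially after a week at −80°C, it can retain high saturating activity yet give stepped, lagging or scattered low-substrate signals, which could mimic or mask a cholesterol effect. The probable cause here is aggregates bridging the beads, so removing proteases is not the remedy.

Book the reader for the day of a new purification. Start all three titrations immediately after eluting, neutralising and quantifying the C99, and read promptly. Reserve wells for serial dilutions of your low-substrate reactions, because synthetic standards miss this artifact. With C99 matched in the calibration, each twofold dilution should halve the calculated Aβ. Compare Km values only once it does.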